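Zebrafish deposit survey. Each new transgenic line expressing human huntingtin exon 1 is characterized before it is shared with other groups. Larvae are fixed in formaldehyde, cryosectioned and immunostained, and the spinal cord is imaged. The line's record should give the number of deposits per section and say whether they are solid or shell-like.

Most people reach for the stock antibody, then heat the slides if centers look dark. That cannot reveal whether the shells are peculiar to the clone, so begin as follows.

1. Choose by epitope. Pair a C-terminal or mixed-segment antibody, which usually marks edges, with a pure proline-repeat antibody, which can mark interiors. They must come from separate species to be told apart.
2. Incubate both on one unheated section, because retrieval may disturb the comparison. Use nontransgenic siblings to judge background.
3. Repeat with other proline-repeat clones, since any one may fail in this tissue.
4. Tally deposits seen in either color, because each antibody can miss some. Trace intensity across their middles, and log ringed, filled or unlabeled per color.
5. Where one color fills the other's shell, enter "epitope availability differs between rim and core", since antibody evidently reached the inside. Where all clones give shells, enter "cause undetermined".

These tendencies are drawn from cultured cells and one mouse model. Penetration could still be limiting in fish, so check each line.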